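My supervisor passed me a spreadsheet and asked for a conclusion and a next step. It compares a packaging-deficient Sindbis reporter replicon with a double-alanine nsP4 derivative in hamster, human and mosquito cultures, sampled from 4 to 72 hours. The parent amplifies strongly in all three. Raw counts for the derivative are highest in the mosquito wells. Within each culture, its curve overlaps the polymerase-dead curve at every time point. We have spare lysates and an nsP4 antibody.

A rushed summary would wrongly credit mosquito cells with supporting the mutant because their raw counts are highest. Their dead control is just as high, so that difference reflects background, including translation of delivered RNA.

Do I need to establish which genome replicated? I would if the mutant had amplified in one host, since wildtype revertants can overtake a defective replicon and make essential residues seem optional. Here it never leaves background in any culture, even at 72 hours. There is no replication signal for a revertant to explain, so I won't sequence RNA from these wells.

I'll do the ordinary analysis, plotting mutant and parent relative to the dead control for each culture and time. Strong parental amplification shows that all three assays worked. My conclusion is that the substitutions prevent detectable replication in every host tested.

Next comes protein stability, because the alanines might simply destabilize nsP4. I'll blot early lysates against the polymerase-dead samples, which likewise depend on input translation. Comparing with the amplifying parent would confuse reduced RNA with unstable protein.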